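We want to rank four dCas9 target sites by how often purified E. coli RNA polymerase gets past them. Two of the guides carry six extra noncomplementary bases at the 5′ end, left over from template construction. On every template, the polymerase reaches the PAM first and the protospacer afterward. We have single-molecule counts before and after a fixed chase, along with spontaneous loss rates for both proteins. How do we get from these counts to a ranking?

The usual approach credits differences in read-through to the target sites, and it fails when polymerase arrives from the PAM-distal side. There, rezipping DNA displaces the guide from its 5′ end. An unpaired tail weakens the block, probably by starting the peeling, whereas an extension that pairs with the displaced strand strengthens it.

Here polymerase meets the PAM first, so that route is absent. Compare the guides as they are.

Let B, A, C and N be the initial fractions with both proteins, polymerase only, dCas9 only and neither. Let r and d be the loss probabilities for polymerase and dCas9.

Polymerases that never restart leave a fraction U over 60 base pairs upstream, so the restart probability is c = 1 − U/[(A + B)(1 − r)]. Unobstructed polymerase passes or falls off with probability q = c(1 − r) + r.

The final fraction F, bare or with polymerase downstream, includes N + Bqd + Aq + Cd that never collided. Subtract these and divide by the fraction that did collide:

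Read-through = (F − N − Bqd − Aq − Cd)/[Bc(1 − r)(1 − d)]

Rank the sites by this value, expecting all to be near zero and possibly indistinguishable.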